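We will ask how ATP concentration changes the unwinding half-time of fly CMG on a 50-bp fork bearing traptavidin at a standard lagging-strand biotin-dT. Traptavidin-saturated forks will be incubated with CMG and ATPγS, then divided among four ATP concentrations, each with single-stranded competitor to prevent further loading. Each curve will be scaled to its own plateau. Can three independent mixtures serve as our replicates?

Review: Signals with an additional requirement can understate activity, as when a fly's fluorescent reporter misses cells undergoing gene silencing, probably because glowing takes more driver activity. Product here additionally requires loading, and a roadblock bound beforehand can halve the yield, probably at that step. Anyone comparing yields with bare DNA should therefore add CMG, roadblock and ATP in that order.

This proposal makes no such comparison. Loading ends before the ATP concentrations differ, and any shortfall lowers all four plateaus without entering the scaled half-times.

The design can stand. Prepare the three mixtures on separate days in the stated order, extract four half-times from each, and compare concentrations within each mixture, treating the mixture as the replicate.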